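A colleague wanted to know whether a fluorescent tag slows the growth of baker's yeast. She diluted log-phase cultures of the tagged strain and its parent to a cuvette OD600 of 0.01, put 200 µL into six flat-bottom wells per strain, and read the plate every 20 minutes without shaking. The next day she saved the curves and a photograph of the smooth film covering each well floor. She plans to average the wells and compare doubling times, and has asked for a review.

Her plan is sound. The thing to check in a still plate is whether the inoculum was too thin. Yeast sink and divide where they land, so a start around OD600 0.001 or below can leave separate microcolonies. The beam crosses only part of the floor, and identically filled wells then give different curves according to where their colonies happen to lie.

She started at 0.01 in 200 µL, however, and her photograph shows the continuous lawn that those conditions are expected to give. The area under the beam represents the rest of the well, so she has no reason to change the density or redo the plate.

She should subtract the medium blank, plot the logarithm of OD against time, and fit the straight portion for each well over the same OD range. With natural logarithms, doubling time is ln 2 divided by the slope. She can then average and compare as planned. As usual, wells from one culture are technical replicates, so a firm claim about the tag should rest on independent cultures.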